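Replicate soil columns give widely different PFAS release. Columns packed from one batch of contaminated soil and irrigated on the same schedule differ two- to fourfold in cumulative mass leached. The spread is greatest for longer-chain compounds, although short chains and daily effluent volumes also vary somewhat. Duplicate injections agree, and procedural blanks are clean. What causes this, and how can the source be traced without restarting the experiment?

The likeliest cause is packing differences that change water content and flow paths. Long chains are most sensitive because they sorb more strongly and, in unsaturated soil, collect at air-water interfaces. A wetter column, or one with channels, releases them sooner. Any drained sand bed can also hold PFOS at these interfaces, so compare bed thickness and outlet height. Next come uneven distribution of PFAS or organic carbon within the batch, then variable losses to tubing, bottles and filters. Duplicate injections only test the instrument.

Start by replotting cumulative mass against cumulative drainage. If the curves converge, check emitter output and evaporation. Then weigh each column at the same point in the irrigation cycle and apply a bromide pulse of about 50 mg/L. Early breakthrough with tailing indicates preferential flow, while similar curves with greater release from wetter columns suggest interfacial retention.

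Meanwhile, extract three to five portions of leftover soil to test heterogeneity. Process split effluent samples separately, and analyse methanol rinses of used bottles. If wall losses matter, extract whole bottles with their rinses, adding labelled standards first. Check turbidity too, since colloids can carry long chains.

You can equalise irrigation and outlet suction now, but packing differences are best retained as measured covariates. If the cause remains unclear, section the columns at the end and close each mass balance, extracting any sand bed with its pore water too.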